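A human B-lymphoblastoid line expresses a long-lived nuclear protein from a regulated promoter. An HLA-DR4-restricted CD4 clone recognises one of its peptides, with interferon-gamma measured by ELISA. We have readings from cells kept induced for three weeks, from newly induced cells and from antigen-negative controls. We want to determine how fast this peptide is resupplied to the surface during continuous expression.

Let P be the protein pool and S the surface epitope. In a simple model, dS/dt = aP − kS, where a describes processing and k describes loss. After induction, both P and S must rise, so slow protein accumulation can delay recognition by days. To isolate resupply, keep P at its plateau and reset S to zero. Then S/S(plateau) = 1 − exp(−kt).

Acid provides that reset, even for class II, despite its reputed resistance to brief washes. Suspend PBS-washed, fully induced cells in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Neutralise with excess medium, wash and reculture with expression maintained.

Sample immediately and over hours to days. Freeze the display by fixing in 1% paraformaldehyde and quenching in 0.2 M glycine, for 10 minutes each, then wash.

Calculate R = (stripped − background)/(unstripped − background), using antigen-negative background. R measures recognition and approximates the modelled fraction only where peptide titration shows a proportional response. Few epitopes have been tested, so confirm near-zero initial R, survival and presentation of added peptide.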